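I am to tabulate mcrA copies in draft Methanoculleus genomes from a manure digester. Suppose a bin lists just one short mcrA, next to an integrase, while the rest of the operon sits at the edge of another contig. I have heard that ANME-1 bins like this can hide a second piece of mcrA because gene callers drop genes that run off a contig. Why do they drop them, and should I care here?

I am getting ahead of myself. Several ANME-1 bins do carry an unannotated mcrA fragment beside mcrBG. The contig break is the likeliest reason for the omission, but that is an inference, and Methanoculleus may behave differently. Searching predicted proteins cannot recover an uncalled gene, so I need the DNA between mcrG and the edge, translated in six frames. I will align any hit and the short gene to full-length McrA. Complementary pieces at contig ends fit one gene, and too little sequence leaves the count open. If they overlap but have different neighbors, I will enter two putative copies.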